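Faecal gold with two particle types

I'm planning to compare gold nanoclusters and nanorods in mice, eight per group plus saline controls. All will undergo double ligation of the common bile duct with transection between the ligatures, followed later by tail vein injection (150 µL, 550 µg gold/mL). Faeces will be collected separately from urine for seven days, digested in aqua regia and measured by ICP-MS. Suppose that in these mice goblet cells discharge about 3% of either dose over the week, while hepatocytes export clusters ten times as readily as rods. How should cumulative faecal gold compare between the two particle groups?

The important detail is that the common bile duct is both tied twice and cut. Hepatocytes export particles into bile, and that duct is how bile reaches the intestine. Once it is interrupted, the tenfold advantage of the clusters has no route into the faeces. Exported gold stays in the obstructed biliary tree and liver or passes back into blood.

Could bile still get through and be mistaken for goblet cell discharge? That would favour the clusters, and it would be a reasonable worry with a single ligature, which can loosen. Here, though, the two ends are physically separated. A slipped upper tie would spill bile into the abdomen and make the mouse ill, without restoring delivery to the gut. To distort the comparison, a new or accessory channel would have to carry substantial flow in several of the eight animals, which is unlikely over an experiment of this length. The expected jaundice, pale stools and distended gallbladder at necropsy will also make successful obstruction easy to recognise.

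That leaves discharge across the intestinal wall. Each mouse receives 0.150 mL × 550 µg/mL, or 82.5 µg of gold, and 3% of that is about 2.5 µg for either particle. Small clusters may be cleared much more readily by the kidneys, but urine is collected separately, and the 3% is already expressed as a share of the injected dose. Aqua regia dissolves both forms, so ICP-MS measures their gold mass regardless of the original shape or particle number.

**Cumulative faecal gold should therefore be about the same in both groups, roughly 2.5 µg per mouse over seven days**, and far above the background in the saline controls.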